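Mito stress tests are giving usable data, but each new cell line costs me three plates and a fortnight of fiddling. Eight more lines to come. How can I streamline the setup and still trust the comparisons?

Cut it to one optimisation plate per line by testing density and FCCP together. Keep oligomycin at 1.5 µM and rotenone/antimycin at 0.5 µM each, and fix the medium, coating and overnight attachment time for every line.

On a 96-well instrument, seed about 5,000, 10,000, 20,000 and 40,000 cells per well. Inject oligomycin first, then use the other three ports for two FCCP steps and rotenone/antimycin. Give half the wells cumulative FCCP doses of 0.25 and 0.5 µM, and the rest 1 and 2 µM. With five replicates, that takes 40 wells, so two lines fit on a plate and all eight need just four plates.

Choose a density giving an even, roughly 80% confluent layer, with basal OCR still proportional to cell number, and the lowest FCCP dose that reaches the plateau. Only repeat a line if it detaches or never plateaus.

For the comparisons, put the same reference line on every plate, normalise to nuclei counts, and run each line on three separate days, varying plate positions and treating days as your replicates. Different FCCP doses are fine, provided each gives that line's maximum.

Freeze single-use drug aliquots from one batch, and rest freshly seeded plates at room temperature for an hour to reduce edge effects.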